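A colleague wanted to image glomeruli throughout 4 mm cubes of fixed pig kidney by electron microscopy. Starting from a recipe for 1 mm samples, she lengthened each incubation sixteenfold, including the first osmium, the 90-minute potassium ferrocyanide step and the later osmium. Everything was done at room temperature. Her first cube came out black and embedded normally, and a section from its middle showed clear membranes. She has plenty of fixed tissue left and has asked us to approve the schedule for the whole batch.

Approval should wait until she has looked at the outside of that cube. Her multiplication put it in ferrocyanide for 24 hours. The square law is a reasonable guide to osmium entry, but ferrocyanide can extract osmium already deposited, working inward from the surface. A good central section is thus compatible with a depleted periphery, and very long exposure can make tissue fall apart.

Her time is not necessarily wrong. Brain blocks of 2 mm can do well with 17–22 hours and subsequent osmium, although some labs regard more than about 12 hours as risky. This knowledge is limited and comes from brain, so kidney needs its own check. Simply returning to 90 minutes could leave a gradient.

If a validated protocol exists for kidney of this size, she should follow it from beginning to end. Failing that, we recommend the following.

1. Split a freshly osmicated cube to establish that its centre is stained.
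2. Distribute matching cubes among several durations in buffered 2.5% ferrocyanide at room temperature. A reasonable spread is 1.5, 6, 12, 18 and 24 hours. Give them all the same remaining treatment, including osmium.
3. Where equipment allows, follow one cube by X-ray projection at about one-minute intervals, held still in a sealed vial of the bath. Remove illumination and background effects, and chart absorption over depth and time.
4. Log its height as well. A cube that contracts 2% along each axis becomes about 6% denser without gaining metal.
5. Base the decision on paired electron micrographs of periphery and centre, because absorption does not reveal membrane quality. Treat a washed-out margin, light halos around vessels or surface crumbling as signs of excess. Poor central contrast points to insufficient time.

The batch should receive the shortest exposure that shows glomerular membranes adequately in both regions.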